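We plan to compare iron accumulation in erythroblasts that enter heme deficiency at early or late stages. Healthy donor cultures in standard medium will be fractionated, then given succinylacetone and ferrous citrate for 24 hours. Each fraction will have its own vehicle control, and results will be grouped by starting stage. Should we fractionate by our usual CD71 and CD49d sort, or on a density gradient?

Handling stress is the usual objection to sorting, but your vehicle controls will undergo the same handling.

I also considered whether one disturbance could move both staging criteria, since their agreement would then be hollow. That can happen in heme-deficient, iron-loaded erythroblasts, where CD71 and CD49d both fall and make immature cells seem advanced.

The disturbance has to be present when the markers are read, though. You will sort healthy cells before adding either the inhibitor or the extra iron, and later treatment cannot change the stage at which they started. The normal calibration therefore applies.

Use the sort, which resolves stages more cleanly than density. Keep your usual gates, divide each fraction between treatment and vehicle, and label the results by stage at sorting.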